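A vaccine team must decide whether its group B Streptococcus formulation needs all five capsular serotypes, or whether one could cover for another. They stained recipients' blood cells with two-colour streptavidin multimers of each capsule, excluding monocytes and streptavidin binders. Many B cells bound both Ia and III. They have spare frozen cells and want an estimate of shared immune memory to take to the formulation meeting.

**1. Does this overlap justify dropping a serotype?**

No. Both capsules are sialylated and can apparently bind B cells through Siglecs, mimicking shared memory. Dump, decoy and dual-colour gates all admit such cells.

**2. What should the team do first?**

They should restain, applying 10 µg/mL anti-Siglec-9 before the multimers, and score cells as serotype-specific only when exactly the assigned two fluorochromes are present.

**3. How should they judge the remaining overlap?**

Evidence for blocking is sparse, so they need an unblocked aliquot alongside. Overlap that disappears suggests Siglec binding. Overlap that persists may be genuine and is reported separately.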